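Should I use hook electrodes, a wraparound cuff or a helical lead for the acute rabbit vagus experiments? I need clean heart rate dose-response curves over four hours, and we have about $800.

Use a wraparound cuff. It holds the contacts still and keeps the nerve moist, so thresholds drift less over four hours. Your budget should cover one or two reusable bipolar cuffs, assuming you have an isolated constant-current stimulator. Measure the nerve, but expect to need about 1 mm inner diameter.

Hooks under warm mineral oil are a good cheap backup, though they shift easily. Helical leads cost more and only pay off chronically.

Cuff the right vagus, separated from the aortic depressor and sympathetic nerves, and cut it cranially if you want purely efferent effects. Start with 10-second trains at 20 Hz and 200 µs, spanning 0.05 to 2 mA in random order with two-minute rests. Repeat a reference dose every half hour to catch drift, and avoid anticholinergic premedication.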